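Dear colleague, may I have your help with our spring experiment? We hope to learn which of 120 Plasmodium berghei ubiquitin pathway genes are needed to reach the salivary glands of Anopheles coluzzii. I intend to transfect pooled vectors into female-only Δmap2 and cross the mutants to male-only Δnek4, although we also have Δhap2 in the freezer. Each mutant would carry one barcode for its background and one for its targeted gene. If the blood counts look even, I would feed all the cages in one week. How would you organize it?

Build the pools in Δhap2, and take one small pilot through mosquitoes before feeding the rest. When Δmap2 pools are crossed to Δnek4 in Anopheles coluzzii, the donor barcode drops below the expected 50% of reads and varies widely in oocysts and gland sporozoites. It looks steady in blood, so your proposed check would miss the problem. Δhap2 appears to avoid that drop, and it detects known transmission defects that wild-type pools miss.

1. Split the genes into four pools of about 30. Have each mutant start at 1% or more, and keep mouse passages few. Choose one pool for the pilot.

2. Collect blood 5–8 days after transfection, under drug selection.

3. Bring the Δhap2 pool and Δnek4 to the same parasitemia, within 6–8%. Mix two parts pool blood with one part Δnek4 blood and infect mice.

4. When those mice reach 3–4%, feed four replicates of 30–50 mosquitoes.

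5. Collect midguts 12 days after feeding and salivary glands at 21 days. Count oocysts in a few midguts, because a loss that removes both barcodes equally leaves their proportions unchanged.

6. For each sample, divide donor barcode reads by all barcode reads. One of each mutant's two barcodes marks the donor, so expect about 50%.

7. If oocysts are plentiful but that share is low or erratic, change donor and retest. If oocysts are scarce, improve the infection and repeat the PCR, then change clone or donor if the trouble persists.

When you interpret the genes, remember that the Δnek4 male brings an intact copy of each target. That copy can rescue a knockout after fertilization, so report an unchanged barcode as no defect detected, without calling the gene dispensable.

Once the pilot gives plentiful oocysts and a share near 50% at every stage, go ahead with the other three pools.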